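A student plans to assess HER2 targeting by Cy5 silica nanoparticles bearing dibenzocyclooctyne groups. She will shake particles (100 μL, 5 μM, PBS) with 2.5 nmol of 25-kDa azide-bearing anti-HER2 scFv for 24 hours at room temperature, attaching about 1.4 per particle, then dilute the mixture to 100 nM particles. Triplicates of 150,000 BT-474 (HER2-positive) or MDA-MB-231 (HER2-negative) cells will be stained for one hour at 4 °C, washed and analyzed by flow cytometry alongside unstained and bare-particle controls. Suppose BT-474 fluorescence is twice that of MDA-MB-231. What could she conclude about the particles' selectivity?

Dibenzocyclooctyne reacts with azide to link the scFv covalently to the particle. Any scFv that does not react stays in solution and can still bind HER2, but it carries no Cy5, so each receptor it occupies is lost from the fluorescence signal.

Here, 0.5 nmol of particles is mixed with 2.5 nmol of scFv. At 1.4 per particle, 0.7 nmol attaches and 1.8 nmol remains free. Because the mixture is diluted without purification, the stain contains about 140 nM attached scFv and 360 nM free scFv.

That would matter little if there were enough receptors for both. However, 150,000 BT-474 cells with roughly one to two million receptors each supply only about 2.5 to 5 nM HER2, assuming a 100 μL stain. The two forms therefore compete for a limited number of sites. If they bind equally well, particles capture only about 28% of the occupied receptors, reducing the specific signal by roughly three- to fourfold. Multivalent binding could lessen that loss, while steric hindrance could increase it. Autofluorescence and nonspecific sticking are largely unaffected, so the ratio between the lines is pushed toward one. Washing afterward does not recover the lost binding.

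She could conclude that the twofold difference is consistent with HER2 targeting, provided the unstained and bare-particle controls do not show a similar difference. She could not conclude that the particles are only twofold selective, because she has effectively run a competition assay, and their true selectivity may be considerably higher.

She should remove the free scFv, for example by size-exclusion chromatography, and repeat the staining at the same particle concentration. Adding excess free scFv back to a parallel sample would then confirm that the binding depends on HER2.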